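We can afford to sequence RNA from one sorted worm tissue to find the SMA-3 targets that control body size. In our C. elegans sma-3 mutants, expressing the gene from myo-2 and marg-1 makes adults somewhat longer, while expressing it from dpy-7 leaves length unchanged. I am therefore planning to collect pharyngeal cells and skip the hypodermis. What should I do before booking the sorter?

People usually drop whichever tissue fails to rescue, but dpy-7 and rol-6 can miss Smad rescue while working perfectly well as hypodermal promoters. You could discard the tissue you need.

First, retest with elt-3 driving sma-3. Also inject your pharyngeal pair with and without the dpy-7 construct, since something ineffective alone may add substantial growth in combination. Across several lines, once all animals are laying, compare 100 × (transgenic mean length / sibling mean length − 1). Added length in either test keeps the hypodermis a sequencing candidate. Experience with these promoters is mixed, so let your own comparison decide.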